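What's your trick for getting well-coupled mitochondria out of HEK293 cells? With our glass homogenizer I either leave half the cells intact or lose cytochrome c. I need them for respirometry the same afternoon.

Swell the cells briefly, homogenize gently, and then rehomogenize only what didn't break. That spares the mitochondria already released from further strokes.

- Start with four to six fresh 15 cm dishes, keeping everything ice cold and free of detergent.
- Swell for five minutes in about five pellet volumes of 10 mM Tris, pH 7.4, with 10 mM NaCl and 1.5 mM MgCl2.
- Give 10 to 15 slow strokes with the tight pestle, avoiding foam. Stop at about 70% trypan blue positive cells.
- Immediately add concentrated stock to reach 250 mM sucrose, 1 mM EGTA and 0.2% fatty acid free BSA, since prolonged swelling ruptures the outer membrane.
- Spin at 600 g for ten minutes, rehomogenize the pellet in isotonic buffer, and spin again.
- Pellet the pooled supernatants at 7,000 g for ten minutes, wash once, and resuspend as a thick slurry with a cut tip. Use within three hours.

Adding 10 µM cytochrome c during ADP-stimulated respiration should raise the rate by less than about 15%. If it rises more, shorten the swelling or use nitrogen cavitation in isotonic buffer.

If you don't strictly need isolated organelles, permeabilize the cells in the chamber instead, titrating digitonin from about 5 µg per million cells. It's quicker and usually preserves coupling better.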